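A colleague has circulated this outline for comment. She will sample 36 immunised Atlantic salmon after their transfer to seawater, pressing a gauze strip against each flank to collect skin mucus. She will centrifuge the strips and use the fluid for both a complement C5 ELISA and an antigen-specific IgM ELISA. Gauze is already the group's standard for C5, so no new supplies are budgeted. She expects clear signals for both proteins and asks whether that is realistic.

An absorbent can spare one protein's reading while lowering another's in the same sample. With salmon skin mucus, gauze shows no clear loss of C5 in a tube but lowers specific IgM. She should therefore expect falsely low IgM, and weak responders could look negative. Good C5 results would give no warning. The gauze probably retains some IgM, although it could instead interfere with that assay. A control without absorbent exposes the loss either way.

Changing everything to medical wipes would only move the problem, since they spare IgM but lower C5. Cotton lowers both. I recommend trying Kimberly-Clark medical wipes for IgM and Norgesplaster gauze for C5, with this preparation:

1. Scrape mucus from several fish, covering weak and strong signals. From each sample, measure out one 300 µL aliquot per candidate material and another for the control.
2. Place a 2.5 × 7 cm piece of each material in its own 0.45 µm centrifugal filter tube, leaving the control tube empty of absorbent. Add the aliquots and spin for 10 minutes at 13,000 × g and 4°C.
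3. Read both proteins from standard or reference dilution curves, running related aliquots on the same plate.
4. Divide each concentration by its control concentration and multiply by 100. For each protein, select the material whose recovery stays high across the samples.
5. Test gauze against wipes for C5 on live fish, using matching positions on the left and right sides. A good tube result does not guarantee good collection from skin. Mucus absorbed with wipes gives less C5 signal than scraped or wiped-off mucus, and gauze may share that shortfall.

She can keep to one material if it passes for both assays. Otherwise, she should budget for two, keep their filtrates separate, and fix the sampling position for each, since tail mucus reads higher for specific IgM than trunk mucus.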